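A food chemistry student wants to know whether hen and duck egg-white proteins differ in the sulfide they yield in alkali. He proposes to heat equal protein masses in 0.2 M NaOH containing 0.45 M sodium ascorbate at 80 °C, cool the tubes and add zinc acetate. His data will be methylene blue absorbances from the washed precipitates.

**Which ingredient should he drop, and why?**

He should drop ascorbate. Proteins containing cysteine give up sulfide in hot alkali with no reductant. With bovine albumin, his proposed dose and conditions lose much of the signal. That loss isn't established for egg white, but he has no need to risk it.

**How should he prepare each tube?**

He should combine 0.5 mg of protein in 50 µL with 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then should he heat it, capped, at 95 °C for 45 minutes, before washing the precipitate and developing the colour. Late zinc costs around four-fifths of the signal.

**What would justify keeping the dropped ingredient?**

He would need triplicate samples and blanks, with and without ascorbate, under his intended conditions, using early zinc and thorough washing. Corrected signals that agree and stand well above the blanks would permit it. Without that evidence, he should leave it out.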